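How can a useful metabolic pathway look dispensable? Give germ-free mosquito larvae a heavy dose of bacteria, and mutants lacking the pathway can support development as well as normal strains. The inoculum probably carries ready-made nutrients, because the defect appears at low doses. A spare supply can conceal the value of the one being tested.

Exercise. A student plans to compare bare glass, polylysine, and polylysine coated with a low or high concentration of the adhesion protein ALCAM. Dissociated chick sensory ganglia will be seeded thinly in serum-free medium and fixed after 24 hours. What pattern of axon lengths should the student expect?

Solution. The design varies one source of support while living material could furnish another, which tends to pull all groups together. ALCAM corresponds to the bacterial pathway, axon length to larval development, and deposits from the cells to the inoculum's nutrients. Lengths may therefore be similar everywhere, inviting the false verdict that ALCAM is inert.

Thin seeding, unlike a small inoculum, does not reliably solve this. Glass can still yield axons around 150 µm long, apparently through shed proteins. Published experience varies, so the bare coverslip must be checked. To resolve density dependence, the student should tether ALCAM by its membrane-proximal end to gold dots at known spacings, from 30 to 140 nm, and block the remaining glass with polyethylene glycol. Blocked glass without ALCAM should carry essentially no cells at 24 hours.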